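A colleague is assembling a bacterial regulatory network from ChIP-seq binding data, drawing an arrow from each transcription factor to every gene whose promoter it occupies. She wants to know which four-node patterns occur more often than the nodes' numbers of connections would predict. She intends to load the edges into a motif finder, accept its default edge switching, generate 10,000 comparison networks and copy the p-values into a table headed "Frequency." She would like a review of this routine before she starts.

Networks made by successive edge switches are correlated, so 10,000 of them carry less information than 10,000 independent draws. That is probably why separate runs of this size can give the same subgraph visibly different histograms, with z-score p-values many orders of magnitude apart. The behavior is known in the E. coli transcription factor network under the switching schedule that NetMODE and Kavosh share. For her binding map, she should presume neither stability nor failure.

The heading "Frequency" hides a second problem. It could mean count, or it could mean concentration, which is the count divided by the total of connected subgraphs of that size. These give considerably different p-values for some subgraphs in a bacterial metabolic network, and the denominator can vary among her random networks too.

I recommend that she first establish which statistic her program tests, and have it save the subgraph counts from every random network. She should then make four runs of 10,000 from identical input with different seeds, preserving each node's incoming, outgoing and bidirectional degrees.

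Within each run, she should test both count and concentration. The empirical p-value is the proportion of random networks whose value is at least the observed one. It resolves only to about 0.0001 here, but a far smaller figure converted from a z-score should not be taken literally, because even a bell-shaped histogram need not have normal tails.

Next she should compare the four histograms, means, standard deviations and verdicts for each pattern. Where they disagree, the first thing to try is more switching between samples, followed by the same comparison. Patterns that still disagree should be marked unresolved. Because different subgraphs' counts can be strongly correlated, she should not present each hit as independent evidence.

She should replace the "Frequency" column with two columns, "Count" and "Concentration," each showing the lowest and highest p-value from the four runs.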